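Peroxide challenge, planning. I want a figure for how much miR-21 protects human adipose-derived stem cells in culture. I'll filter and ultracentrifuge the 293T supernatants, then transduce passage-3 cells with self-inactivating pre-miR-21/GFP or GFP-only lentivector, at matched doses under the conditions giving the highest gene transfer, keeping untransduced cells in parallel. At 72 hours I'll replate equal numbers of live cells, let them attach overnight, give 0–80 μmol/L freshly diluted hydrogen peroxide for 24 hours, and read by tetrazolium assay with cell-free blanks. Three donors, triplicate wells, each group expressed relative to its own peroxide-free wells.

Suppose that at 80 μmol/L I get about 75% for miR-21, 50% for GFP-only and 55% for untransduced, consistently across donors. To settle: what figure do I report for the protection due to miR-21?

Pushing for maximum gene transfer could injure the cells and alter their peroxide tolerance. Both vector groups get that treatment, though, and replating equal live numbers and normalising to peroxide-free wells removes the earlier losses. Lingering sensitisation would survive that normalisation, but your untransduced cells show its size: about 5 points, against a 25-point gap between vectors. Even if the preparations differed so much that the miR-21 cells escaped this cost entirely, 20 points would remain. Transduction stress is therefore too small to explain the result.

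The other thing that might not cancel is growth or metabolism, since miR-21 could change either. A constant difference in dye reduction per cell divides out. Cell density does not quite, because cells consume peroxide, so a fuller well receives less per cell. However, you reset the numbers the evening before, and these cells typically take roughly two days or more to double. Even a sizeable growth advantage would add only a few percent overnight, which is unlikely to turn 50% into 75%. Faster growth during the challenge also raises the group's own peroxide-free reference, so it gives no automatic advantage.

Report about 25 percentage points of protection relative to the GFP-only vector: 75% versus 50% viability by tetrazolium assay after 24 hours at 80 μmol/L peroxide. Calculate that difference within each donor and give its mean and interval. You can also describe it as halving the peroxide-induced loss of signal, from 50% to 25%. Show the untransduced 55% alongside as evidence that transduction itself had little effect on sensitivity, but keep GFP-only as the comparator for miR-21 overexpression.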